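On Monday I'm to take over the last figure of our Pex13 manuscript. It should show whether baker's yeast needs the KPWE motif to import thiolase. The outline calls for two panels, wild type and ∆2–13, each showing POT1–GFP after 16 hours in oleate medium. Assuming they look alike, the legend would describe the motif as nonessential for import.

The standard comparison leaves Pex7 at its native level, and that abundance hides this deletion's defect. At roughly one tenth the Pex7, the mutant's PTS2 import falters badly while wild type's holds. So I need four panels. I'll put a tetracycline-responsive riboswitch before PEX7 in both strains, induce with 250 µM tetracycline for the extra pair, and blot to show equal reduction. I'll add pellet versus total Pex7 at native expression, where the mutant shows membrane enrichment. If only the depleted mutant loses thiolase import, my legend will read "required when Pex7 is limiting".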